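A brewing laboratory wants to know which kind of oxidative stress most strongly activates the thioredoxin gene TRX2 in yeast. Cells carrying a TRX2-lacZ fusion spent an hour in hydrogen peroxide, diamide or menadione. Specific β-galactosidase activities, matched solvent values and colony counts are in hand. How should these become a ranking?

Start from what produces the signal. Activity A is roughly proportional to transcript level m, translation efficiency t and the fraction f of enzyme still working. Ignoring older enzyme, which further compresses induction, and marking solvent values with 0:

A/A₀ ≈ (m/m₀) × (t/t₀) × (f/f₀).

Only the first factor is wanted. Each oxidant can shrink the others differently, so the strongest inducer may finish last. Colony counts, solvent cultures and promoterless vectors measure neither loss.

Therefore obtain m/m₀ directly. Run quantitative RT-PCR for TRX2, lacZ and a reference verified as steady, using three independent cultures and controls lacking reverse transcriptase. If each cycle doubles the product, m is proportional to 2^(−ΔCt), where ΔCt = Ct(target) − Ct(reference). Rank the agents by

m/m₀ = 2^(ΔCt solvent − ΔCt treated).

Activity can substitute only when the other factors stay near one. Harmless doses are poorly documented, so check each. Incubate untreated extract with oxidant or solvent for an hour, withholding reducing agents until the assay. Then treat yeast carrying a constitutive fusion and compare activity with lacZ mRNA. Neither test should show a loss beyond replicate scatter.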